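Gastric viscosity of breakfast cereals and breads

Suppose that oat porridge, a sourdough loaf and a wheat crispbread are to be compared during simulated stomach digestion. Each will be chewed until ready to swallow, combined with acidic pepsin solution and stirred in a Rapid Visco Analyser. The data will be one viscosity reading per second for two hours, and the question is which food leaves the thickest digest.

A trace alone does not show that a sample was mixed. The paddle pulls a chewed cereal bolus around the ordinary smooth cup, mixing it poorly. Only passing reports describe this, and the size of its effect on readings is unknown.

Begin by stopping a trial run of each food early and looking for a lump carried on the paddle. If any food shows one, attach three vertical plastic baffles, 1 × 1 × 50 mm, evenly around the wall. Retain the standard paddle, whose minimum clearance falls from 1.9 mm to about 1 mm. Confirm mixing, then use this cup for all three foods.

Bring each bolus to about 25% solids with water. Dilute 1:1 with gastric fluid containing pepsin, including adjustment to pH 3, and stir 25 ml at 120 rpm and 37 °C for 120 minutes.

Baffled runs show brief spikes for roughly 20 to 90 minutes. These may be fragments catching in the gap, so their duration only hints at disintegration speed. Choose the thickest digest by final baseline viscosity, and report the values as comparative.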